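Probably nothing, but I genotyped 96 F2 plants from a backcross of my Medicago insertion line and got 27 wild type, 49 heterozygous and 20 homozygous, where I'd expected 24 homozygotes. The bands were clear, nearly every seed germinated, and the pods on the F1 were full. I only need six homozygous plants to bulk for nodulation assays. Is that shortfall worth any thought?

No, that is an ordinary 1:2:1 result. Against the expected 24, 48 and 24, your counts give a chi-square of 1.06 with two degrees of freedom, so p is about 0.59. The homozygote count has a standard deviation of roughly four in a family this size, and the full pods and good germination give no hint of losses.

Go ahead and bulk your six, with a couple of spares, harvesting each plant separately. Bulk a few wild-type siblings alongside them, since they make the best nodulation controls when other insertions may still be segregating in the background.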